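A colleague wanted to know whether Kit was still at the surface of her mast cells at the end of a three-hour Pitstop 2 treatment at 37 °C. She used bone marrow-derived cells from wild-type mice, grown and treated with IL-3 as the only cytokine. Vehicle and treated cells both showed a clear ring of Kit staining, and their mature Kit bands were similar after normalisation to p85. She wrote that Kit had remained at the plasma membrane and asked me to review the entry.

Her conclusion is sound. The time to worry about this treatment is when Kit is constitutively active and therefore being internalised continually. Shutting clathrin pits then appears to push the receptor into raft-dependent uptake, and the mature form is depleted within about three hours. Holding that kind of Kit at the surface calls for 1 µg/mL filipin together with 50 µM Pitstop 2. Experience with this varies among labs, so anyone using it should check location and receptor amount in their own line.

Her cells, however, carry wild-type Kit and received no stem cell factor. IL-3 is not a Kit ligand. Unstimulated wild-type receptor already resides at the plasma membrane, so there was no activation-driven traffic for the inhibitor to divert.

The ordinary reading of her data therefore applies. The ring locates the receptor, and the normalised band at about 160 kDa shows that its amount held. Adding filipin would disturb membrane cholesterol for no benefit. I approved the entry as written, and she can continue with her protocol.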